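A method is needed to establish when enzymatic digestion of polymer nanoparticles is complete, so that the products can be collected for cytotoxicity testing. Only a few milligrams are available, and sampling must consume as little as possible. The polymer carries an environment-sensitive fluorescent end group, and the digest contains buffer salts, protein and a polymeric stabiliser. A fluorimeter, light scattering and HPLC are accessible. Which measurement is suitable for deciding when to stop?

Use HPLC to decide, stopping when the soluble products reach a plateau that fresh enzyme does not shift. Light scattering consumes nothing and tells you when to sample, although particles can disappear before their fragments are fully digested.

1. Digest in a capped, sterile cuvette and follow the scattering count rate at fixed settings. Mix gently before reading, since settling mimics digestion.
2. When it levels off near an enzyme and stabiliser blank, withdraw 10 µL. At 1 mg/mL, this costs only 10 µg.
3. Quench with three volumes of cold acetonitrile, centrifuge, and dilute the supernatant with water. Run a C18 gradient, monitoring the label and about 214 nm for unlabelled products, alongside the blank.
4. Add fresh enzyme and sample again after a few hours and overnight. Stop when the peak pattern is stable and areas agree within about 5%, allowing for dilution.

The fluorimeter is a useful alternative for timing samples if scattering is weak, but needs checking against HPLC. Released label can bind protein or stabiliser, so its signal may level off early or reverse. With pyrene on a poly(ester amide), for example, the III/I band ratio can peak while particles remain, so do not stop at the maximum.

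For cytotoxicity testing, avoid azide and remove the enzyme with a 10 kDa centrifugal filter, checking product recovery by HPLC. Process a polymer-free digest identically as your vehicle control, because residual protease and stabiliser can affect cells.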